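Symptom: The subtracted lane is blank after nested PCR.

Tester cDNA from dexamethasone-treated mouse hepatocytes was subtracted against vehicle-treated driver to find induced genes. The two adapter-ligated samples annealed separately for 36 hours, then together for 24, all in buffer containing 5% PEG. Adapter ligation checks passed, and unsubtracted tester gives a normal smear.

Likely cause: Annealing stalled before the samples met, leaving too few hybrids with both adapters. At unchanged PEG, this can happen once the first hybridization passes about 18 hours, though the cutoff varies with the material.

Fix: Repeat, combining the samples without denaturation and raising PEG to 15% for the second hybridization. A 10 µl mixture needs about 2.9 µl of 50% stock. Crowding restarts annealing, whereas fresh driver supplies no adapter-bearing strands and extra cycles are an unreliable rescue. If PEG must stay fixed, use an 8-hour first step and expect less enrichment.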